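A trend can come entirely from changing who gets counted. Consider a lung-capacity reference that combines ancestry groups. At very old ages it predicts larger volumes than any earlier group-specific reference, probably because Europeans, with their larger values, dominate that end of the data and bend the curve. Composition gets read as ageing.

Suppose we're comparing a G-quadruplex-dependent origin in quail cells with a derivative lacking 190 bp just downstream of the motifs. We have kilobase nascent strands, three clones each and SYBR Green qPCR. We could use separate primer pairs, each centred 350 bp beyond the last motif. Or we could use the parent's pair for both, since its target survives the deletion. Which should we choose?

Ask whether each option samples equivalent things, because a comparison drifts toward the values of whatever it newly favours. The lung curve favours different people at different ages, and the common pair favours different positions in different constructs. It reads the derivative at 160 bp, probably nearer the summit of the signal, and could persuade us that shortening improves the origin.

Choose the separate pairs. In chicken cells, less than 200 bp can make about a twofold difference, long strands notwithstanding. That's thinly documented, and for quail it's only a suspicion. Match the midpoints within about 20 bp, and handle primer efficiency by calibrating on each line's genomic DNA. Then run both pairs on the derivative. If position matters here, it should read higher at 160 than at 350.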